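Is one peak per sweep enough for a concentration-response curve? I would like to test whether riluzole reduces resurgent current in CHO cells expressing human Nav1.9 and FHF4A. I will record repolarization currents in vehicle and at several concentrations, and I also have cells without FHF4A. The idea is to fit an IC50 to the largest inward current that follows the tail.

It may not be, because you could end up fitting the wrong current. In HEK293 cells, Nav1.9 has a fast resurgent component with A-type FHFs and a slow, persistent one that is there regardless. If CHO cells behave likewise, your peak could track the slow component, or switch between components as the dose rises.

Find out before dosing. In cells with and without FHF4A, go from −120 to +30 mV for 20 ms, then repolarize for 1 s across +10 to −100 mV. You need both sets because FHF4A might increase the slow current. One peak suffices only if all the leak-corrected traces fall to baseline and stay down.

If either set shows sustained current, locate the early hump by comparing normalized traces. Measure its maximum from 4 ms until before the slow current emerges, relative to the transient peak at −30 mV. That interval is workable, although the actual crest can come sooner. Subtracting the late amplitude would undercount resurgence and could distort the curve. Fit your IC50 to the early measurement, and plot the current after 990 ms on its own curve.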